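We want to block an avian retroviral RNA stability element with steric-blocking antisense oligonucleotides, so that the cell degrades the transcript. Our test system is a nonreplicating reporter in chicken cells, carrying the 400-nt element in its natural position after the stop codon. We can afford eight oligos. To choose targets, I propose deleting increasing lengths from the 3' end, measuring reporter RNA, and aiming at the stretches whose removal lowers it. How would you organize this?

Finish the map before buying oligos, because your rule could spend all eight on RNA the element can do without. Deletions of up to roughly 120 nt from this end reduce protection. Go a little further, so that the flanking hairpin is entirely gone, and protection is nearly normal again.

First, extend the series by two or three deletions past the weak ones, with at least one eliminating that hairpin. Run replicate transfections with full-length and element-free reporters. Draw the 3' edge at the shortest protective construct, about 150 nt in, then map the 5' edge and check that the two trims work together.

Second, tile oligos across that core. Deletions cannot tell you which sites an oligo can reach, so screen each against a mismatched control, and check that dominant-negative Upf1 reverses any fall in RNA.

The core alone can fail at another stop codon, so any relocated reporter should retain the flanks. For this screen, keep your full-length reporter and aim all eight oligos within the core.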